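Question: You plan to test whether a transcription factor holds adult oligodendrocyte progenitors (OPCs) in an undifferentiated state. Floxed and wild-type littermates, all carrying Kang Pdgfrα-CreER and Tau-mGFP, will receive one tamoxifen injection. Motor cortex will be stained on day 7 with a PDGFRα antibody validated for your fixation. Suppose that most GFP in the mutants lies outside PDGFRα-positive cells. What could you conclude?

Model answer: Poor marker detection is an unlikely explanation, given the validated antibody. The weaker link is inferring ancestry from a label without establishing where it first appears. That starting population is set by driver and reporter together, and cells marked independently can be mistaken for descendants.

Here PDGFRα-negative fluorescence would invite a false claim of premature differentiation. Kang marks OPCs specifically with Rosa26-YFP, but with Tau-mGFP it can label tissue broadly, leaving lineage cells indistinguishable. Neither the single injection nor waiting until day 30 avoids this. Evidence is sparse, and neuronal recombination remains a conjecture, but no change of fate could be inferred.

I would use the weaker Rivers Pdgfrα-CreERT2 line, first checking for discrete cells at days 7 and 30 alongside vehicle and Cre-negative controls. It marks a subset of OPCs and their offspring, so I would match labeled OPC fractions between genotypes before comparing fates. I would then confirm using Kang without Tau-mGFP, with EdU in the water (0.2 mg/mL) for about 24 days from day 7. Increased production should appear as more EdU-positive, CC1-positive cells.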